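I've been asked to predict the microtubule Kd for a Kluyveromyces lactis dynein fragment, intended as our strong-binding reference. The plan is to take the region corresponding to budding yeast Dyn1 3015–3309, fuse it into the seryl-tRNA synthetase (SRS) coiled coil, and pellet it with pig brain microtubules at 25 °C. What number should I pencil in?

The domain itself is intact, but its supporting helices end in someone else's coiled coil. That will dictate which residues face each other. If the pairing controls the binding surface, I'll be measuring a consequence of the cloning.

In budding yeast, these endpoints behave as the weak 89:82 register, with a Kd of very roughly 8 µM. So I suspect several micromolar here, though I can't assume that it transfers. We might blame the species for a weakness that we built in.

For a strong reference, I should copy one of the budding yeast solutions: 3097–3220 grafted directly onto SRS's helices, or 3019–3309 with the K3077C/A3250C disulfide and no reductant. The graft is simpler, and gives about 1 µM there. I'll make its K. lactis equivalent without linkers, titrate both constructs with tubulin in excess, and adopt the graft if it proves tighter.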